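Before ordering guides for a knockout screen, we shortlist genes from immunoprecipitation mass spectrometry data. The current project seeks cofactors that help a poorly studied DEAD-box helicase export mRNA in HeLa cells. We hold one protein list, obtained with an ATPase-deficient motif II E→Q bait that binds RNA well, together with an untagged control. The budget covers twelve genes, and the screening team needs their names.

1. Hold the order and repeat the capture with full-length wild type. The screen cannot find cofactors missing from the shortlist, and E→Q can weaken protein binding despite a firm hold on RNA.
2. Prepare one lysate with 1 mM EDTA and no added magnesium or ATP. Removing magnesium blocks hydrolysis and may preserve complexes assembled in the cell, although metal-dependent complexes can fall apart.
3. Prepare another with 5 mM magnesium acetate instead of EDTA, and a third with magnesium plus ATP or AMP-PNP. Certain export factors bind only with nucleotide, whereas other partners leave when it is added.
4. Bind for an hour at 4°C and wash three times in the matching buffer, so that each condition persists.
5. Compare bait-specific silver-stained bands at equal bait recovery. Chelation has a short track record and needs checking for each helicase.
6. Obtain protein lists with and without nucleotide and draw candidates from both, since either may omit real cofactors.
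7. Choose the twelve after reciprocal endogenous immunoprecipitations and pull-downs with purified helicase, because additional hits may be nonspecific.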